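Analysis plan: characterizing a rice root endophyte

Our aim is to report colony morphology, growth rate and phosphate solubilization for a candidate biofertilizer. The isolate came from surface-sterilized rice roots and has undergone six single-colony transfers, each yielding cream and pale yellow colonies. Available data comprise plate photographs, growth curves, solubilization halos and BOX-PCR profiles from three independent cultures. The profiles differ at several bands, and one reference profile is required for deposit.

Averaging these data under one strain name could credit one bacterium with the properties of two. Tightly associated organisms can found a colony together at every transfer, and the disagreeing profiles suggest a mixture. Purity will therefore be settled before any trait is analyzed.

A single colony will be suspended in buffer containing sodium deoxycholate and vortexed for five minutes at maximum speed. Support for this treatment is limited and comes from nodule bacteria, so we will test several low concentrations against buffer alone. We will use one that preserves both types, since killing a partner would imitate purification. Dilution plates will be held for at least seven days, and several colonies of each color will be propagated, fingerprinted and identified by 16S rRNA and housekeeping gene sequencing.

If descendants keep one appearance and have reproducibly distinct profiles, we will report co-isolated strains, even within one species, and remeasure growth and solubilization for each. If they match genetically and still produce both colors, we will consider dimorphism. Any other outcome will be reported as purity unresolved.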